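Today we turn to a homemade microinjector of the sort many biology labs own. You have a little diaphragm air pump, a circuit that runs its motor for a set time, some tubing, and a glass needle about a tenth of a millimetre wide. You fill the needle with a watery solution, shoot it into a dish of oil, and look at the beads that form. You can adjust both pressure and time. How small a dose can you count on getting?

Nearly everyone starts by turning the pressure down and giving the pulse more time. It feels careful. Yet your smallest reliable drop will probably be about twice the size you could get from a short pulse at full pressure.

Think about the meniscus. It holds the liquid back until the pressure exceeds two gamma over R, meaning twice the interfacial tension divided by the meniscus radius. Meanwhile, your motor is spinning up and filling the tubing. Drive it hard, and it gets over that barrier quickly, at much the same moment each time. Drive it softly, and some shots make it while others don't. You extend the pulse until they all do, and now your drops are big.

So start at maximum pressure and ten milliseconds, timed electronically. Poiseuille's law may predict a flood, but it assumes a steady pressure that your needle probably never sees. Try the bare needle before you fit a restrictor.

Photograph several beads in the oil beside a scale. Their volume is pi times diameter cubed over six, so a bead 363 micrometres across holds 25 nanolitres, which is about the size to hope for. Leave the pressure alone, take off a millisecond or two, and measure again. Continue until you get blanks or a jump in scatter, then go back one step.

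Next, explore upward, because long pulses can become unstable too. Fit a line of volume against time through the stable region, and let it have an intercept. Finally, test your chosen setting on new drops, expecting around fifteen percent variation.

When should you lower the pressure? Do it if you see jetting, or if you want larger doses with more forgiving timing. Recalibrate whenever pressure, needle or liquid changes, and expect syrupy liquids to raise the minimum.

The evidence here is slim, and the mechanism is only the likely one. A stronger pump, a much finer tip, real tissue or a valve on a pressurized tank calls for its own sweep of both controls.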